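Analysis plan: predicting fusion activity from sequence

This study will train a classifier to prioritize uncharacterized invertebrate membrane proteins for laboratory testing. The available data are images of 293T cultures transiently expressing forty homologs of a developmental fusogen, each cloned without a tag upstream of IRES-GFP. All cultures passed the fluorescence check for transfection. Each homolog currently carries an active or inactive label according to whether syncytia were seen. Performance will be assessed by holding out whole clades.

Inactive labels will be verified before training. The downstream cassette can conceal weak fusogens despite visible GFP, and cross-validation would not expose such systematic mislabeling. Its frequency in this family is unknown, so every negative will be retested.

Each will be recloned untagged, as its transcript's sole coding sequence, and assayed beside its original plasmid, empty vector and a known fusogen. Nuclei and F-actin will be stained at matched times. Reproducible fusion will change the label to active. Tagging will wait until after this retest. Clear existing positives will retain their labels.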